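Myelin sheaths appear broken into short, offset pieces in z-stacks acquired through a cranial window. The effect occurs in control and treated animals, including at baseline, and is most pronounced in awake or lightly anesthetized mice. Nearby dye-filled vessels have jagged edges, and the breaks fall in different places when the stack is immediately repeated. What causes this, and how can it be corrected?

This is almost certainly motion artifact. The brain shifts during scanning, so successive lines and planes sample slightly different positions. Real myelin damage would stay in the same place between stacks and would not make vessels jagged.

Breathing and body movement are the likeliest sources, followed by heartbeat and a loose headplate. To distinguish them, record a fast time series of one vessel. Under anesthesia, oscillation at roughly 1 to 3 Hz suggests breathing, and 7 to 10 Hz suggests heartbeat. Sudden jumps suggest body movement, and if the window edge moves too, the mounting is loose.

Tighten the clamp and check the cement first. For structural imaging, use about 1.5% isoflurane, adjusted to breathing, keep the mouse at 37°C, and position it so that chest movement does not push on the head. For awake imaging, habituate over several days and discard running periods. Persistent pulsation calls for a stacked glass plug resting gently on the dura in future surgeries.

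Collect 10 to 20 fast frames per plane, ideally by resonant scanning, and register them before averaging. Calculate the shifts from the vessel channel and apply them to the myelin channel. Nonrigid registration may rescue mildly affected stacks, but reacquire those with substantial axial movement, and only score breaks that persist on repeat imaging.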